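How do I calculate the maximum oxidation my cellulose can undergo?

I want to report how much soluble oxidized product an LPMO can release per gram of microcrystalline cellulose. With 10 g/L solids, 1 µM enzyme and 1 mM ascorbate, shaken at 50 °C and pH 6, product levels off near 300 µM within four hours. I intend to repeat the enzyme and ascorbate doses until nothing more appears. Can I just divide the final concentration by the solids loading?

That division gives the right units, currently 30 µmol/g, but your dosing could create a false ceiling. The first plateau may reflect dead enzyme with ascorbate left over. Adding more ascorbate each round can then suppress the gains, probably through peroxide damage to each new dose, and you could mistake that for running out of cleavable sites.

Settle the dosing first. Divide the stalled slurry into an untreated control and portions receiving copper-loaded enzyme, ascorbate, both, or cellulose plus ascorbate, at your initial doses. After about 20 hours, filter, digest with endoglucanase, and measure oxidized dimers and trimers. Compare the increases over the control after allowing for dilution.

If enzyme by itself revives the reaction, both reductant and accessible cellulose remained. Continue that way, supplying ascorbate only when the combination wins. Check again every round, because the reserve is finite and enzymes differ in sensitivity.

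When no enzyme or ascorbate addition helps, divide cumulative micromoles by the original grams of cellulose, and report this as the soluble yield reached under your conditions.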